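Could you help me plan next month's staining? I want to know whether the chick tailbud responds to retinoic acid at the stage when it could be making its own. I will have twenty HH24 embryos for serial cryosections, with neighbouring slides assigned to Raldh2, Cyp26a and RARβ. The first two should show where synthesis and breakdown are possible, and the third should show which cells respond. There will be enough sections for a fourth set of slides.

Put Crabp2 on that fourth set, and make it your main evidence of a response. At HH24, you should find Raldh2 expressed in the tailbud, Cyp26a transcripts gone and RARβ faint. With only those three probes, you might conclude that the tissue makes retinoic acid (RA) but ignores it. In fact it responds: Crabp2, another RA target, stains clearly there, and inhibiting either RA synthesis or the receptors lowers that staining in most specimens.

1. Cut sagittal sections so that you can distinguish the mesoderm progenitors from the chordoneural hinge.
2. Hybridise adjacent sections for Crabp2 and Raldh2, and align the images.
3. Record where Crabp2 appears, treating it as a qualitative pattern. You will also see it in the neural part of the hinge, although RA dependence isn't established for that site on its own.
4. Keep RARβ for the trunk neural tube, where it is suitable, but don't let success there turn a pale tailbud into a negative.

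Build your answer around Crabp2 in the mesoderm progenitors.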